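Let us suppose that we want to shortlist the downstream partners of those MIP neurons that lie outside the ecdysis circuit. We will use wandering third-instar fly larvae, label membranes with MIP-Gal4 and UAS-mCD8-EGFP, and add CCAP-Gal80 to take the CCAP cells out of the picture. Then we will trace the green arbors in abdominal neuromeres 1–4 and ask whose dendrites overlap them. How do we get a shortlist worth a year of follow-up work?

Replace CCAP-Gal80 with Burs-Gal80 or Pburs-Gal80 before you trace anything. In these larvae, CCAP-Gal80 leaves some MIP-Gal4-driven EGFP in the CCAP neurons of abdominal neuromeres 1–4, the very ecdysis cells we meant to remove. Those neurons also express bursicon, and Gal80 lines made from either bursicon gene do suppress the reporter in them.

Think about what leftover label would do to our shortlist. Any green branch from a CCAP cell would be credited to some other MIP neuron, and its neighbors would become candidates for the wrong circuit. The label probably comes from Gal4 that is still active, but old reporter protein would mislead a tracer just as much.

Next, stain wandering third-instar cords with anti-EGFP and anti-MIP, beside cords with no Gal80. In all four segments, you want the excluded cells to show MIP without EGFP, while the neurons you intend to trace stay green.

So we will build our overlap map from the bursicon Gal80 preparations that pass this stain, and pick our candidates from that map.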